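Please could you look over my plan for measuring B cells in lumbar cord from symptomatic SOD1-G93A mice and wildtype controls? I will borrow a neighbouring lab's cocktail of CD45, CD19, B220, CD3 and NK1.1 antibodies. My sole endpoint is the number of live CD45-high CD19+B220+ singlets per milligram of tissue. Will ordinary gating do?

Ordinary gating of this cocktail has a weak point when used for NK cells: CD45+CD3−NK1.1+ does not exclude myeloid cells. With at least one panel, these stain for NK1.1 more frequently in symptomatic SOD1-G93A cord than in wildtype. Reports vary by lab, so NK counting warrants checking your gate, removing myeloid cells by more than CD11b, and confirming with NKp46 or CD49b. Your B cell definition never uses NK1.1, so it is unaffected. Gate as planned, convert events to cell numbers with counting beads, and divide by tissue mass.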